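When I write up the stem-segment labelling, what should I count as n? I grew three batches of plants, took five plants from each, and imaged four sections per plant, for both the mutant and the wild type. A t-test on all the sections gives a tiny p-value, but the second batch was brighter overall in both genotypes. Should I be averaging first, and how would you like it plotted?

Yes, average first, and report n = 3 independent batches, with five plants per genotype per batch and four sections per plant. Sections are subsamples, so your tiny p-value overstates the evidence.

Average sections within plants, then plants within each batch and genotype. Run a paired t-test on the logged batch means, which handles the brighter batch, and report the mutant to wild-type ratio with its 95% confidence interval. Three pairs give little power, so emphasise effect size and consistency. Alternatively, analyse the 15 plant means per genotype by ANOVA with batch as a block, though that conclusion applies more narrowly to these batches.

Plot plant means as small dots coloured by batch, overlay larger batch means, and join each batch's wild-type and mutant means with a line.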